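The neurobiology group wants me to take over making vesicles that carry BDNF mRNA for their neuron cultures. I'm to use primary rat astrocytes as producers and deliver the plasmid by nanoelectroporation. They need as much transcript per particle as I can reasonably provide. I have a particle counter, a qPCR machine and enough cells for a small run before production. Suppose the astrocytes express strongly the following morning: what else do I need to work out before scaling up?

I need to know when the message leaves in vesicles, and expression in the astrocytes won't tell me that. In nanoelectroporated human adipose-derived mesenchymal stem cells, vesicle mRNA peaks at about 8 h and then falls quickly, while the cells remain full of transcript beyond a day. Particle release peaks later, around 12 h, and surges even without plasmid. Pooling the late output lowers average loading.

With those cells I'd simply collect from 0 to 16 h. Timing for astrocytes and BDNF is untested, so I can't borrow that peak, and I have no grounds for assuming slow export either. The small run should locate my window.

1. I'll porate the cells and put them straight into collection medium at 37 °C, using exosome-depleted serum wherever serum is needed. An overnight recovery followed by a medium change could throw away the best material.
2. At 4, 8, 12, 16, 20 and 24 h, I'll take all the medium and replace it. Each sample will then represent one interval, whereas sampling an accumulating pool would blur any decline.
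3. I'll clear each sample at 2000×g for 30 min, then purify by tangential flow filtration and size exclusion at 4 °C, handling all six alike.
4. I'll count the particles to find when release is greatest.
5. I'll extract vesicle RNA, treat it with DNase and measure BDNF by RT-qPCR. Every sample gets a control without reverse transcriptase, so that I don't mistake residual plasmid for cargo.
6. I'll plot transcript copies, particles and copies per particle for each interval. Plenty of particles with little transcript will identify an interval that only dilutes my product.

For production, I'll collect across the interval where vesicle BDNF mRNA peaks, and take in the release peak as long as its vesicles still carry BDNF. I'll stop there even if the astrocytes are still expressing strongly.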